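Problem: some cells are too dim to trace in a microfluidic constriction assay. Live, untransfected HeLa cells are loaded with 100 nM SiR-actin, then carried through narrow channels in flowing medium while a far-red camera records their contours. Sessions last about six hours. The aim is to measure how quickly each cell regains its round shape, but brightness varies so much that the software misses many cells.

The customary fix is more dye or added verapamil, but either risks deforming the cells. SiR-actin stabilises filaments, and in HeLa cells even this dose can produce aggregates and blebs over a session. With verapamil, blebs can emerge within an hour and resemble failed shape recovery. Replace it with SiR-XActin, a weaker binder that labels evenly. Load at 0.5–1 µM for roughly two hours, omitting verapamil and washes. Supply the same concentration in the flowing medium, or the signal will drain away. Confirm in brightfield that contours match solvent-only controls throughout a session.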